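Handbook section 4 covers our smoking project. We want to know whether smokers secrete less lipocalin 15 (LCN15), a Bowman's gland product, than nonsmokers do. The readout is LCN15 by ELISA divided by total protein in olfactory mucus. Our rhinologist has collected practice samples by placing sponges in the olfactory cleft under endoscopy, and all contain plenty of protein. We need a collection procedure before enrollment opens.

A quick result from these sponges could report mostly respiratory mucus as olfactory secretion. Neither accurate placement nor abundant protein establishes origin. Olfactory mucosa is patchy and deep, and pooled saline probably reaches it better. Use a head-down lavage, and expect roughly ten times more LCN15 per unit protein.

1. Have the volunteer kneel face down, forehead on the floor, so saline can pool in the cleft.
2. Instill 1 mL of 37°C saline into one nostril and wait one minute. Larger or upright rinses may sample other surfaces.
3. Catch the drainage as they stand. Freeze it immediately in liquid nitrogen and store it at −80°C to preserve proteins.
4. Divide LCN15 by total protein to cancel dilution.
5. Check origin by dividing that ratio by the ratio from a respiratory sponge left in the nostril for ten minutes. Expect enrichment in the tens, and review posture first if it is low.
6. Match groups by age, because normalized LCN15 tends to be lower in older adults.

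The supporting evidence is limited, so confirm enrichment in your first volunteers.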